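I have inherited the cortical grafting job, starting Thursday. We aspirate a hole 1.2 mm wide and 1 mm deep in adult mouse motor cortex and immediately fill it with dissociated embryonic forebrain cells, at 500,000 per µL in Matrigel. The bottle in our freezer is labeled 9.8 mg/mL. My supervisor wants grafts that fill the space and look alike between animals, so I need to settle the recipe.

I'll use 1 part Matrigel to 4 parts cold medium. That gives about 2 mg/mL, below the usual 3-4 mg/mL for firmness, but with packed cells in a small cavity it should set within 30 minutes. Adding extra would buy me no safety, since 1:2 or 1:3 risks erratic grafts with gaps against the host. At 1:5, I'd expect smaller grafts, possibly with more vessels. Evidence is thin and labs disagree, so I'll pilot 1:3, 1:4 and 1:5 from this bottle and compare area, gaps and vessels at two weeks.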